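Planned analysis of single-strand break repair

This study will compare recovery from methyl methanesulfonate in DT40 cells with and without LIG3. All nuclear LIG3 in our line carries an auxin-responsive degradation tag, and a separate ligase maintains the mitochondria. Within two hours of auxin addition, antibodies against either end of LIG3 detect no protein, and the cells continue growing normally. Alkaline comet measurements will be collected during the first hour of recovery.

Depletion will be confirmed by western blot, and damage will be applied after two hours of auxin. We will compare recovery curves with vehicle controls, treating independent cultures as replicates.

Timing by plasmid joining in extracts becomes necessary after LIG3 gene deletion, when the band can outlast activity and waiting for it runs into apoptosis. Evidence for that varies between laboratories, so anyone switching to a deletion line should compare band and activity directly. Here the protein itself is destroyed, its band clears promptly, and the cells stay healthy. The blot is therefore sufficient for scheduling.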